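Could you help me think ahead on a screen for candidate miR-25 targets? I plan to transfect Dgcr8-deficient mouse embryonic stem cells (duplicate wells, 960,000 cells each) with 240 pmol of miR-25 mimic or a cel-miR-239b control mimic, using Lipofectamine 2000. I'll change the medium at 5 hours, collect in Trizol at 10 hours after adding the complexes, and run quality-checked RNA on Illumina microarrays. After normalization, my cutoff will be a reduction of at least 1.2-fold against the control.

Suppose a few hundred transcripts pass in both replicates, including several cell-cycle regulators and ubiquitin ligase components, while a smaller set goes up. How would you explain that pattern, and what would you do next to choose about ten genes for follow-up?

Cells lacking Dgcr8 make almost no canonical microRNAs, but a mimic bypasses that processing step and loads into Argonaute. You are therefore adding miR-25 to a nearly empty background. Ten hours allows direct targets to begin decaying while limiting downstream responses, and because microRNA repression is usually modest, 1.2-fold is a sensible screening cutoff.

A few hundred reduced transcripts is what I would expect. They should be enriched for direct targets, mixed with early secondary effects and some noise. Cell-cycle regulators and ubiquitin ligase components are plausible targets for this family. The smaller rising set probably reflects secondary responses, such as loss of a repressor, along with transcripts lowered by the control mimic's own seed.

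Next, check that the reduced genes' 3′ UTRs are enriched for the miR-25 seed match, GTGCAAT, relative to unchanged genes of similar expression and UTR length. Then rank the hits by conserved 8-mer or 7-mer sites, number of sites, and size and consistency of repression. Choose about ten well-expressed genes from the top, favouring those relevant to your phenotype. Fbxw7 and Cdkn1c would be natural choices if they pass.

Confirm these by RT-qPCR in fresh transfections, then test their UTRs in luciferase reporters with intact and mutated sites. Repression that disappears when the site is mutated identifies direct targeting, and those genes can go forward to protein measurements and functional tests.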